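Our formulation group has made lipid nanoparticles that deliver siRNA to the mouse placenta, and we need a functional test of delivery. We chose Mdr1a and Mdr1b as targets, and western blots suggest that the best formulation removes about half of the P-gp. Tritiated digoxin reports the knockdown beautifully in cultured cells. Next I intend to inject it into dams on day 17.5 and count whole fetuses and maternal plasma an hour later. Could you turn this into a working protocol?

The most important change is to replace digoxin with paclitaxel. Otherwise, a successful formulation could look like a failure.

The mouse placenta has two syncytiotrophoblast layers, and P-gp occupies the apical membrane of the one nearer the fetus. Connexin26 channels join the two cytoplasms. A narrow, poorly permeable molecule like digoxin can apparently use them to avoid the membrane containing the pump, which your cultures would never reveal. Paclitaxel crosses membranes more readily and, at about 1.6 nm across, exceeds the roughly 1.4 nm pore.

1. Work out the expected signal as R/[1 + a(R − 1)], with R the fold increase on complete knockout and a the fraction of activity left. On day 17.5, R is roughly 7.5 for paclitaxel and 1.4 for digoxin, so your knockdown predicts a rise of about three quarters with one and a sixth with the other.
2. Infuse paclitaxel subcutaneously from day 15.5, starting at about 3 µg/h for 48 hours, and verify that concentrations plateau. An early sample after a bolus reflects transfer rate.
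3. Collect maternal and fetal plasma, since whole fetuses bring their own tissue P-gp into the result. Control fetal levels will be only a few percent of maternal levels at most, so aim to quantify 0.2 ng/mL.
4. Determine unbound fractions by equilibrium dialysis in every group, including the scrambled-siRNA controls. Multiply the total fetal-to-maternal ratio by fetal over maternal unbound fraction, typically near 0.20/0.07. Time the matings closely, because fetal albumin triples over these two days.
5. Run knockout or inhibitor controls, and quantify MDR1A and MDR1B in the labyrinth. An unbound ratio below one can persist without any P-gp, so it does not show that silencing was incomplete.

The junctional route is an inference from few drugs. You can check the choice of probe by running both in your positive controls.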